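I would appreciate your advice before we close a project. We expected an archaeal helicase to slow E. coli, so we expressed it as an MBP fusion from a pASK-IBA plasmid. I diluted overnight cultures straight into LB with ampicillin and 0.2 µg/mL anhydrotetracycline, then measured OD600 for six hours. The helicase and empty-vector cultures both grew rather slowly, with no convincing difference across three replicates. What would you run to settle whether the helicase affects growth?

I would repeat the experiment with induction at OD600 0.5. Your cells met anhydrotetracycline as soon as they were diluted, which can impair growth even when the vector has no insert. If your reference was already inhibited, a real helicase effect could have disappeared in the comparison. Testing the inducer on plasmid-free cells cannot rule this out, as they can be entirely unaffected. Simply comparing the helicase strain with and without inducer could mislead the other way, by blaming the protein for the vector's response.

Here is the plan.

1. Pick at least three colonies for each plasmid in the same host. Grow the untransformed host alongside, leaving out ampicillin.
2. Bring the overnight cultures to OD600 0.05 in inducer-free LB.
3. Let every flask reach 0.5 in its own time, then halve it. Add your usual 0.2 µg/mL to one portion and an equal volume of solvent to the other.
4. Measure at the split and at 30-minute intervals for four hours. Dilute anything too dense to read linearly.
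5. Choose an endpoint beforehand, such as two hours, and work out D = log2(final OD / OD at the split). Doublings remain meaningful as exponential growth ends.
6. Obtain ΔD = D(induced) − D(uninduced) for each colony. Inhibition appears as a more negative ΔD for the helicase than for the empty vector.

Look at the empty vector first. Its curves should coincide, and if they separate, you should reduce the dose or delay induction further and check that the helicase is still expressed. The choice of 0.5 rests on little evidence and may not suit your strain.

If the helicase inhibits, replace MBP with a small tag and repeat. Examine the cells too, because filaments make OD unreliable.

If it does not, a subtle effect remains possible, since late induction leaves little growth to observe. Induce the empty vector at 0.1, 0.25 and 0.5, and rerun the comparison at the earliest density it fully tolerates.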